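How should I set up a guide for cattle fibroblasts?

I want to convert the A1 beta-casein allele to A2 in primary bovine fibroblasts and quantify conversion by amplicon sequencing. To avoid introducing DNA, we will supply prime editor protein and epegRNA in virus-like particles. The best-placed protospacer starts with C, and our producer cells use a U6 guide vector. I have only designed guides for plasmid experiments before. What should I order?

Order two spacers of exactly 20 nucleotides. One should be the genomic protospacer with its C intact. The other should have G as base one, followed by genomic bases 2 through 20. Inspect your cloning overhangs too, because some protocols supply an additional G automatically.

Plasmid experience will tempt you to tack a G onto the complete protospacer. Cells that keep expressing the components often cope with that. Your fibroblasts get a single small delivery, with guide likely to be in short supply, and the dangling base probably hampers its loading into the editor. At a sensitive target, expect to lose roughly two thirds to four fifths of your editing.

That expectation rests on a handful of loci, and a C start may be transcribed less well, so let your cells decide. Package and concentrate both designs together with a 21-nucleotide control. Apply equal particle numbers over a range of doses, with replicates, and collect DNA after about 72 hours. Score A2 reads lacking indels as a fraction of all aligned reads, and keep whichever design does best before the response levels off.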